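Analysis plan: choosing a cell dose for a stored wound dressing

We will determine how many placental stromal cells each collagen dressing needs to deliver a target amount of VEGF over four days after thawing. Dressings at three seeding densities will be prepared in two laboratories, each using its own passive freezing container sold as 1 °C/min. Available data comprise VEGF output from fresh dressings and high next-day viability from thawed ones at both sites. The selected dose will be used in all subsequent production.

Dose will be estimated from measured post-thaw secretion. Multiplying fresh output by next-day viability could set it too low, because injured cells can stain live yet secrete poorly and die later. The containers may also differ severalfold in cooling time.

Before freezing dressings, each site will log a medium-filled dummy vial every two minutes through four complete runs with the production load. Rate will equal 30 °C divided by the minutes between −10 and −40 °C. Containers well above 1 °C/min will be insulated further or replaced, then retested. Load, starting temperature and freezer position will then be fixed, with the slowest run setting the hold time.

At 24 and 96 hours, thawed dressings and unfrozen batchmates will be assessed for death, spreading, cumulative VEGF and total cells, calculated as density times gel volume to allow for shrinkage.

We will select the lowest dose meeting the VEGF target at both sites with stable viability and renewed growth. Evidence isolating cooling rate is limited, so any remaining site difference will be investigated by splitting one batch between both containers.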